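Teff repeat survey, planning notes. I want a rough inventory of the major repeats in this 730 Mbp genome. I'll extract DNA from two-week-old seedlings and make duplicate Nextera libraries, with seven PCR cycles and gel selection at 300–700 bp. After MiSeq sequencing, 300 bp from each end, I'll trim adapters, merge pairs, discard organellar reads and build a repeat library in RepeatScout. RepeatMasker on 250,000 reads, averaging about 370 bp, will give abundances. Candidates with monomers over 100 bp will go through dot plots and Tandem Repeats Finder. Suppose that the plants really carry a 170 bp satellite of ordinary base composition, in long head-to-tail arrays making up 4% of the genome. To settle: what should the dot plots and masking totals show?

I'll start with what goes in. Four percent of 730 Mbp is about 29 Mbp, or 170,000 monomers. My reads total about 92 Mbp, so a fair sample contains 3.7 Mbp of satellite. Because the arrays are long, that means about 10,000 reads made almost entirely of it, each holding just over two monomers.

Could the library invent or inflate this? Nextera was developed for ordinary complex DNA and relies on fairly even transposition and amplification. A satellite repeats any insertion preference in every monomer, but 170 bp of ordinary composition should offer plenty of usable sites, and seven cycles allow little amplification bias. Rare chimeras could not create thousands of reads with the same period and junction. I'd expect only a modest shift in abundance, although duplicate libraries would share it.

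Pair merging assumes a single correct overlap, which tandem DNA may lack. Some pairs could merge one monomer out of register or be rejected. However, differences between copies favour the true overlap, and even a wrong merge preserves the 170 bp period, so this mainly nudges the total.

RepeatScout was built for interspersed repeats in assembled genomes and needs frequent shared words with alignable flanks. Thousands of separate satellite reads supply those abundantly. Its optional tandem-repeat filtering could remove a multimeric consensus, so I'll look at candidates before that step, but discovery itself should be easy.

I expect the satellite to show up clearly. Self dot plots of its reads should have lines parallel to the main diagonal, offset by 170 bp, with short ones at 340 bp in longer reads. Tandem Repeats Finder should report a period near 170 in reads holding about two copies or more. Summed over redundant or rotated consensuses, masking should cover roughly 4% of bases, about 3.7 Mbp in some 10,000 reads, reflecting a real feature of the genome.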